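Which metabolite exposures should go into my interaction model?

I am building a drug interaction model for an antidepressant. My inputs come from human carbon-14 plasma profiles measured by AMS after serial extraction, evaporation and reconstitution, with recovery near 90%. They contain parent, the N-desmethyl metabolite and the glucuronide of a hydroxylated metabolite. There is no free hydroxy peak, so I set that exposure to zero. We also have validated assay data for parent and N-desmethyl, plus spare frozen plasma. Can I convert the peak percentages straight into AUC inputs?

Run LC-MS on freshly thawed, minimally processed plasma before you fix those inputs, especially the zero. If your hydroxy metabolite is an N-hydroxymethyl compound, it can release formaldehyde during workup and become N-desmethyl with no drop in recovery. Your model would then omit one circulating species and assign its exposure to another. Reanalyzing the old extract cannot reveal this.

1. Set aside plasma that has never been pooled or processed, covering the times in your profile.

2. Write down the metabolites known from incubations, animals and earlier clinical samples, along with what each could decay into. Your glucuronide is a reason to seek its precursor, though no proof that it circulates.

3. Do the decisive experiment. Precipitate the thawed plasma once, keep it cold, omit evaporation and promptly acquire high-resolution data alongside the fully processed extract. Search the whole list, including parent +15.995 Da and parent −14.016 Da, and confirm hits by retention time and fragmentation.

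4. Divide each metabolite signal by the parent signal in both preparations. Disappearance after full processing points to an artifact. To see whether it yields N-desmethyl, take blank plasma spiked with a standard or incubate through both routes.

5. Calculate validated assay AUC divided by radioprofile AUC over matching intervals, once for N-desmethyl and once for parent. A clearly smaller ratio for N-desmethyl suggests an inflated peak. Similar ratios leave room for conversion that is small or common to both methods.

6. If only fresh plasma shows the hydroxy compound, record it as circulating but unquantified and treat the N-desmethyl radioprofile AUC as possibly including it. Obtain model inputs from a calibrated, stability-controlled assay, because raw LC-MS responses differ among compounds.

The evidence for this problem is narrow and does not tell us how large it would be for your drug. Until you have checked, replace the zero with "not detected in processed extracts."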